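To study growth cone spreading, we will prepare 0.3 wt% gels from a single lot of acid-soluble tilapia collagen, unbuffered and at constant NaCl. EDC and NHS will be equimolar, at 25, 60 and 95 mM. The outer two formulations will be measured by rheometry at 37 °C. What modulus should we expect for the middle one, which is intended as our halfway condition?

Review: Natural collagen varies between batches, but using one lot removes that concern from this comparison.

What remains is the expectation that a halfway recipe makes a halfway material. That requires a straight dose response, and in a mixture of reagents, straightness can depend on their relative amounts. Equimolar NHS and EDC do not provide it in this collagen. No cause has been established, and I cannot say whether your middle gel would land above or below the mean. Assigning it that value would distort the spreading curve.

For a predictable answer, cut NHS to one tenth of EDC, still without neutralizing buffer. Stiffness then increases steadily from about 150 Pa at 22 mM EDC to 1,500 Pa at 100 mM, with a plateau beyond. Calibrate at 22, 50 and 100 mM, because the slope drops from roughly 23 to 14 Pa/mM around the middle point. For the halfway condition, start with 53 mM EDC and 5.3 mM NHS, which should give about 825 Pa.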